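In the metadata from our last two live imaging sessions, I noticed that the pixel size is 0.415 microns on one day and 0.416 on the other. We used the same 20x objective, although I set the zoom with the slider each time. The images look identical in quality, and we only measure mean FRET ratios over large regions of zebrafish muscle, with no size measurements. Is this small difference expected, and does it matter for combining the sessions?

Yes, that is expected, and you can combine the sessions. Pixel size is calculated from the objective, zoom and frame size, so setting the slider to a very slightly different position can change the last decimal place. The difference is about 0.24% at face value, and some of that may just be rounding.

It has no meaningful effect on a mean FRET ratio over a large region of muscle. Both channels are sampled on the same grid within each image, so the change applies equally to donor and acceptor. There is no need to resample or correct anything, and you can report the pixel size as approximately 0.42 microns.

Next time, type in the zoom value or reload the settings from an earlier image, which also keeps your laser power, detector gains and emission windows matched.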